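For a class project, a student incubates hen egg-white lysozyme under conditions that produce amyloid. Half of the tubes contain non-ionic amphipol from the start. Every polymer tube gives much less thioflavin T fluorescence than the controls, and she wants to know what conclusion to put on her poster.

1. Has she demonstrated inhibition?

She has not. Starting from monomer, Aβ42 can grow abundant but barely fluorescent fibrils in this polymer, perhaps because it coats them. Whether lysozyme does so needs testing.

2. Could a dim sample really lack fibrils?

It could. Aβ42 oligomers transferred from detergent into the same amphipol remain fibril-free, with nearly the same reading.

3. How can she tell which happened?

She should compare several negative-stain electron microscopy fields from treated and control tubes sampled together. Many fibrils despite low fluorescence would show that the dye missed them.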